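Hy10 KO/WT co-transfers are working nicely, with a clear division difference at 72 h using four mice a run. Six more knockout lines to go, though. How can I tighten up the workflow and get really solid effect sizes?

Keep the assay, but don't treat the wild-type partner as a fixed baseline. A stronger competitor can slow its neighbors, possibly by taking their T cell help, so a within-mouse gap may mostly reflect the wild-type cells. Check this for each line. You also need independent donors, because four recipients of one mix still test only one knockout animal.

1. Run each line three times with three recipients, using a fresh sex-matched donor pair each time. Test two or three lines per session against a shared wild-type prep, and shuffle the combinations so that line isn't confounded with day.

2. Include a wild-type versus wild-type mix every session, ideally using the knockouts' wild-type littermates, with the same shared prep, allotypes, ratio and number of recipients. This gives each population a baseline and measures allotype and colony effects. Repeat your established knockout occasionally to catch drift.

3. Aliquot enough antigen for the whole series from one batch, and fix the cell dose and harvest time. If you use HEL-coupled red cells, check each fresh conjugation by flow.

4. Mix the genotypes before dye labeling so that they load identically. Match them on HEL-binding B cell numbers, and keep some mix to measure the actual input ratio.

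5. Use one antibody master mix per session, saved cytometer settings and a gating template. Aim for at least 1,000 cells of each donor type, add counting beads, and include an unimmunized recipient to locate the undivided peak.

6. Choose one primary readout now. I'd use each population's mean division number, since the percentage divided saturates easily. Compare knockout cells with littermate cells in the control mix, and the shared wild-type cells between mixes. The within-mouse gap, even after control correction, gives only relative advantage. Also record the output ratio divided by the input ratio, which can reveal survival or homing effects that dye dilution misses.

7. Average the recipients within each donor pair, calculate both comparisons within each session, and report each mean effect across pairs with a 95% confidence interval. Use the variation between your existing runs to check whether three pairs will give the precision you want, remembering that between-mouse comparisons are noisier.

If mice are limiting, screen all six lines once and put fresh repeats into the promising ones, estimating the effect from those repeats because first-round winners tend to look too good. Before calling a line negative, try a lower antigen dose or affinity, as strong stimulation can hide a modest phenotype.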